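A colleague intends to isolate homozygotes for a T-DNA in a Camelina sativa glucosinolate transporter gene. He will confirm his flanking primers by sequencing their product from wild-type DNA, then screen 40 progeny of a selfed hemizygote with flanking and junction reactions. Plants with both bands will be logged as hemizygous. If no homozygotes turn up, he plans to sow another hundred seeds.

The initial screen is reasonable, but the fallback needs changing. A correct wild-type read shows what the primers do when their target is intact. In a homozygote, even verified primers can amplify a related locus of identical size, as they do at one Camelina insertion site. More sowing would repeat that mistake.

If about a third of at least 12 carriers lack the flanking band, his calls can stand. If few or none do, he should sequence the flanking and junction products of the two-band plants he already has. He should align each flanking read, including the wild type's, with the junction's genomic sequence over positions that separate the related copies. A plant that consistently differs where the wild type agrees is probably homozygous.

In that event he needs primers set farther apart, with more 3' mismatches to the homeologs. Carriers whose band disappears are homozygous, so long as it persists in the wild type and on-target siblings. Should all carriers read on target, he should suspect an abnormal insertion and give the bench space to another allele.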